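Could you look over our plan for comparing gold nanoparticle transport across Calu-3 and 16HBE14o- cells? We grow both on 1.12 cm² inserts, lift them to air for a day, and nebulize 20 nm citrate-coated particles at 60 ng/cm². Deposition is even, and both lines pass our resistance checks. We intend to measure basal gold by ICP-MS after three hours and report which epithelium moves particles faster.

First measure how much liquid sits on each line. After a day in air, its depth can differ severalfold. A deeper layer dilutes the gold and lengthens its journey, which at three hours could pass for slower cells.

Set aside about ten extra inserts per line, untouched by resistance measurements. At exposure time, pipette off their surface liquid without rinsing. Depth in µm is 10 × volume in µL / 1.12. Below about 10 µm, report an upper bound or use confocal imaging. Add the depth your nebulizer deposits. At your dose, starting concentration in µg/mL is 600 divided by that total.

Immediately after exposure, wash the undersides and move the inserts to fresh plates. Harvest at both 3 and 24 hours, analyzing two pooled apical rinses, cells and basal medium separately.

If the wetter line holds gold in the rinses longer and then catches up, suspect the liquid. Depth is a plausible but unproven cause, so equalize it, recheck resistance and see whether the lag survives before ranking the epithelia.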